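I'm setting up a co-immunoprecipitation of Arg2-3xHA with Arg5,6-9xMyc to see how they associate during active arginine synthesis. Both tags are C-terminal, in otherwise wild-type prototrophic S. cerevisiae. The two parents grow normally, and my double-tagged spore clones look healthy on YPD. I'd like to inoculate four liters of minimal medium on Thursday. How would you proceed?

Assume those clones need arginine until tested. These individually harmless tags can fail together, even though Arg5,6 cleavage should leave the Arg2-binding kinase untagged, so known contacts cannot clear them.

Before inoculating, wash untagged cells, both parents and independent doubles. Spot tenfold dilutions from OD 0.5 on YPD, minimal, and minimal plus 1 mM arginine. If only the doubles require arginine, move or change a tag and retest, since supplementation masks the defect. Evidence comes from one background, and the failing pair can shift with genotype, so repeat this in any mutant.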